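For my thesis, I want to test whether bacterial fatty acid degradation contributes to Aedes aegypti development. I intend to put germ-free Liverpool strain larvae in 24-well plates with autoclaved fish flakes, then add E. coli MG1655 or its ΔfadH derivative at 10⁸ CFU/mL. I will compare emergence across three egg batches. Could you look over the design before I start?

Emergence in these wells reflects the starting dose as well as the bacterial genotype. At your density, ΔfadH yields as many adults as wild type. From a light inoculum it falls behind, with roughly half to two-thirds emerging. Your design would miss that.

Add both strains at about 10³ CFU/mL, checked by plating, and raise this if wild type supports larvae unreliably. Include axenic wells, and count bacteria in water and larvae to detect poor growth or colonization. Keep your dense wells for comparison, but judge the gene from the light inoculum.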